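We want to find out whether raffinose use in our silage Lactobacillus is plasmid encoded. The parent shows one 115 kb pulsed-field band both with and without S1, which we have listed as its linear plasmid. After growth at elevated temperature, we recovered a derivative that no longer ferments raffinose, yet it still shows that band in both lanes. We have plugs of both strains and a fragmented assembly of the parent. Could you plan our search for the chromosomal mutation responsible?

Going straight to the chromosome could make you miss a simple plasmid loss. The parent may also carry a circle near 115 kb that stays in the untreated well and joins the visible band after S1. Losing it would leave the band positions unchanged. Your gel gives only a minimum count, so establish each strain's plasmids first.

1. Rerun both strains with equal loading, with and without S1. Extra intensity after S1 in the parent alone would be suggestive, but copy number and loading prevent a firm conclusion.
2. Inspect all parental contigs that cannot be joined to the chromosome or known plasmid. Look for replication genes, and locate the candidate raffinose genes. Deep coverage alone will not separate replicons.
3. Amplify outward from the ends of each candidate circle and sequence the junction.
4. Blot both strains, including the wells, using a unique probe for each replicon and one for the raffinose genes. Check for cross-hybridization first. This step matters most. A retained circle gives signal in the untreated well and in the band after S1. If the derivative lost it, both signals will be absent there, while the other plasmid's probe still marks the band.
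5. Test topology, because some circles band without S1. Choose an enzyme that cuts the replicon once, well away from any putative ends. Expect one full-length fragment from a circle and two shorter fragments from a linear plasmid, although one probe may see only one. An enzyme that cuts the chromosome but spares a retained circle should leave its signal in the well.
6. Match every replicon to the gel. Linear plasmids can assemble short, so unequal contig lengths do not rule out a shared band.

If the raffinose genes disappeared with a circle, plasmid loss is your leading explanation. If all validated replicons remain, sequence the derivative and look for changes in both its plasmids and its chromosome.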